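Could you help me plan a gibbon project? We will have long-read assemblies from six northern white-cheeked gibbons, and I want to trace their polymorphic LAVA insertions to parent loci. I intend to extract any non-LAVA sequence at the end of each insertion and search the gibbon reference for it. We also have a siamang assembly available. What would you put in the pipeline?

I would avoid starting with a 30 bp minimum and a unique-hit rule. In polymorphic human SVAs, those filters lose real transductions, which can be as short as 9 bp or match several loci. Whether such short events can be detected in LAVA has not been established, so build in a test.

1. Align each insertion, with 500 bp of flank on each side, to its LAVA subfamily consensus. Mark the target-site duplications (TSDs) by eye, and flag all extra non-poly(A) 3′ sequence inside them.

2. Collect candidate parents from the reference and all six animals. Choose them by similarity of the LAVA body, ignoring the segment so that the next test is fair.

3. Compare segments under 30 bp with the sequence just after those candidates' tails. In human SVAs, very short segments often match a candidate's TSD. Repeat with the same number of unrelated LAVA tails, since a mutated tail could match by accident.

4. If candidates match clearly more often, lower your cutoff to the shortest length at which that holds. If the rates are alike, leave the short segments unresolved.

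5. Map longer segments whole and in parts, in case they combine several loci. Filter hits by percent identity. Exclude as origins those followed by poly(A) or enclosed with a LAVA in one TSD pair, since these look like inserted copies. Keep the LAVA-bearing copies as possible immediate parents.

6. Try favouring hits also present at the corresponding siamang locus, adapting the chimpanzee check used for humans. If several survive, mark the origin ambiguous.

7. Look for a parent beside each mapped origin, and seek its TSD in the segment. Allow for insertions with no recoverable parent.

Report totals with and without short segments, and admit them to your parent map only if they pass step 4.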